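Nitric oxide and prostaglandin E2 both build up when certain vaccine adjuvants are left in cultures of mouse immune cells, and both stop T cells dividing. Block nitric oxide alone and division barely recovers, so it seems unimportant until the prostaglandin is blocked too.

Neurologically impaired mice, meanwhile, can hang from an upturned cage lid as long as healthy ones, probably by keeping still and hooking on with hind paws and tail. The stopwatch misses their deficit. In both cases, the measurement records an outcome that can be reached in more than one way.

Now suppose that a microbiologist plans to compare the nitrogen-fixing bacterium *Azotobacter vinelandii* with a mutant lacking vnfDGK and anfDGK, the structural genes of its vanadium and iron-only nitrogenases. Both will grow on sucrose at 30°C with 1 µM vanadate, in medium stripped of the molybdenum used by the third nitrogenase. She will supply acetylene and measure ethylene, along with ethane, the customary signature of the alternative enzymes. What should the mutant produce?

She too is removing parts while watching only the end result, which will hold steady if something else takes over. Her gas readings are the stopwatch, and the third nitrogenase's protein, NifDK, is the likely hooked paw. The mutant accumulates it in abundance and plausibly loads it with vanadium cofactor, whose assembly genes remain. Expecting nothing, she might discard a sound strain as contaminated.

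No analogy gives the size of the effect, but the limited evidence in this species says to expect about as much ethylene as from the parent, with the same ethane fraction, near 0.6%. Ethane therefore cannot establish that an alternative nitrogenase protein is responsible. She should calibrate for parental output and take background from cell-free vials. Unlike a mouse's grip, the substitute cannot be filmed, so she should confirm the deletions by PCR, use antibodies to detect NifDK and the vanadium enzyme's subunits, and measure cellular molybdenum to see whether leftover traces could explain the rate.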